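A lead acetate strip above a bacterial culture can turn darker with aminooxyacetate, a drug meant to stop sulfide production. It probably also inhibits related enzymes that consume sulfide. What I take from this reading is that an inhibitor reports the sum of everything it disturbs, whatever its label says.

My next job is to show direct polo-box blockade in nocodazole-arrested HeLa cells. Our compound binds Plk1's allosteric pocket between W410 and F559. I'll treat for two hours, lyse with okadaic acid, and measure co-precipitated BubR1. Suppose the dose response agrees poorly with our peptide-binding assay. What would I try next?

Before adding replicates, I should ask whether I'm treating a sum as a single effect, since any coupled process feeding that band will be booked as blockade. The band is my strip, and the second process is Cdk1 priming BubR1 for docking. The match is imperfect: the bacterial enzymes share a cofactor, whereas my kinases are linked by feedback. Both my effects would also point downward, flattering the compound.

BubR1 recovery can shrink by a third to over half with no competition at all, nocodazole and okadaic acid notwithstanding, probably because Cdk1 activity sags when Plk1 is inhibited. Findings vary between labs, so I need my own test.

I'll switch to PBIP1/CENP-U, which Plk1 primes itself, and quantify its phosphorylated band per unit of bait. If that band weakens in the input, I'll shorten treatment. I'll also make F559D bait, confirming in vitro that it resists our compound and still binds phosphopeptide. Any BubR1 lost from it would be an indirect or off-target loss. For direct blockade, PBIP1 should leave the wild-type bait and stay on F559D.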